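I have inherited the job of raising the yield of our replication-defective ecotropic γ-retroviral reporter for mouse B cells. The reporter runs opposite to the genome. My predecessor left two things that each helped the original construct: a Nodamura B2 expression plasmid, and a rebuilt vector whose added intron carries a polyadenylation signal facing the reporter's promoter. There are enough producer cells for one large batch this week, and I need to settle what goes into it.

Most people would combine the two and expect the gains to add up. But the rebuilt vector cuts the antisense transcript short, preventing the double-stranded RNA that made B2 useful. Adding B2 now could cost me titer, so I will use the rebuilt vector without it.

Support for that penalty is thin. I can measure it later with three or more matched pairs, substituting empty plasmid for B2. If this batch disappoints, I will inspect the backbone for competing splice sites around the packaging signal before trying supplements.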